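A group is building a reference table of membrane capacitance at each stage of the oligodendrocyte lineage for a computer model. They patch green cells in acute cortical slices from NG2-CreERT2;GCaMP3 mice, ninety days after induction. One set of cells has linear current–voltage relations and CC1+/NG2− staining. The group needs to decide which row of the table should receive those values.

Suppose the tissue holds D differentiating and M myelinating labeled cells, visible with probabilities d and m. Both stages pass the electrical and staining criteria, so the expected myelinating share of recordings is mM/(mM + dD). Waiting months increases M, but GCaMP3 fades with maturation, making m small. The share can therefore approach zero despite abundant myelin. Enter the values under "differentiating (putatively premyelinating)," noting selection by live fluorescence. Since m has not been quantified, check filled cells for continuity with sheaths containing myelin basic protein, and reassign any that show it.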